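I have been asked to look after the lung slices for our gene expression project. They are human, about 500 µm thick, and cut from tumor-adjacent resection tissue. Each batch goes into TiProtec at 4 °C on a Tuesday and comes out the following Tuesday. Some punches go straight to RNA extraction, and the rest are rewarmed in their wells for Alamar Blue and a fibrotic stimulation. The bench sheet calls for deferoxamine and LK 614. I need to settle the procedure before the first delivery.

Is there any reason to change the sheet? Those two iron chelators become a concern when lung slices stay cold for three or four weeks and then warm up in the same solution. Metabolism can end up several times lower than it would without them, and live/dead staining gives no warning.

Tuesday to Tuesday is seven days, though. Up to two weeks, metabolism and fibrotic responsiveness hold up similarly with either formulation, and the chelators tend to keep gene expression nearer that of fresh tissue. That suits this project, so I will follow the sheet.

1. I will rest the new slices overnight in culture medium, then take each donor's baseline Alamar Blue reading and fresh RNA samples.
2. I will randomize 4 mm punches from the same slice across the readouts and treatments, so that regional differences do not favor any group.
3. On the day of storage, I will add 100 µM deferoxamine and 20 µM LK 614 to TiProtec containing 1% penicillin/streptomycin.
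4. The punches will sit in 500 µL at 4 °C for the week, with no solution changes.
5. I will harvest the RNA punches cold and give the others three hours at 37 °C in their storage solution.
6. Triplicate punches will get two hours with Alamar Blue in warm, phenol-red-free DMEM/F-12, alongside tissue-free blanks. The stimulation punches will go into culture with unstimulated controls.
7. For each donor, I will record percent retained activity as 100 × (stored signal − blank) / (baseline signal − blank).

The evidence for the expression benefit is modest and applies to tissue sampled before rewarming. That matches our RNA collection, and my fresh samples will show how far expression drifts. Alamar Blue will tell me separately whether metabolism recovers. I can order both chelators today.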